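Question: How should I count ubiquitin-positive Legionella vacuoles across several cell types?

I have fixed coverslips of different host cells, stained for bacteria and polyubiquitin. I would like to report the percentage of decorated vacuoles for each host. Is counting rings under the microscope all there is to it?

Best answer: Usually, provided wild type clearly differs from a dotA negative control in every host. Begin with intact cells. Expect about 55–80% of wild-type vacuoles to be positive in mouse bone marrow-derived macrophages and U937.

The antibody also labels cytosol, which can hide rings and lower counts. Experience with U937 varies between labs, and masking in Drosophila Kc167 is unconfirmed, so inspect yours. If bright cytosol conceals your positive control, gently break all the cell types and stain vacuoles from their postnuclear supernatants. Until then, call recruitment in that host unassessable.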